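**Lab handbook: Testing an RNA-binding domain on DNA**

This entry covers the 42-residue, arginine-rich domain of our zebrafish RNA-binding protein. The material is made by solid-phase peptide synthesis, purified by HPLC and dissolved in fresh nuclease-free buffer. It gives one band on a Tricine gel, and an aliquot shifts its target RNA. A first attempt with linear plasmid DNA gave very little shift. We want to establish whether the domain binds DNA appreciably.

A weak DNA shift can mislead when an RNA-binding protein comes from bacteria, because host RNA can follow it even through denaturing gel purification and interfere with binding. This domain was chemically synthesized and has never been in a cell or lysate. It has no host RNA to remove, so run an ordinary titration without RNase pretreatment.

1. **Spin a fresh aliquot and measure the peptide in the supernatant.** The amounts you report should reflect dissolved material.

2. **Dispense 10–15 ng of linear DNA per tube.** Adjust this until the free band is clearly visible, because its disappearance is your main readout.

3. **Add a twofold series of peptide.** Start with 0.1–0.8 µg and keep volume and salt constant. Record molar concentrations too, since a small peptide supplies many molecules per microgram.

4. **Prepare DNA-only and peptide-only tubes.** The first marks the position of free probe, and the second reveals any signal that does not come from the probe.

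5. **Set up the known RNA target in a separate reaction.** A shift there confirms that today's aliquot is active in this buffer.

6. **Incubate for 30 minutes at 37°C, then run the DNA reactions on 1% agarose and stain.** Keep the series on one gel so that intensities are comparable. Run the RNA control on its usual gel.

7. **Read the result at face value.** Progressive loss of free DNA, with a slower band absent from the controls, indicates binding. If most DNA stays free while the RNA control works, report weak or undetectable DNA binding over the range tested.

8. **State the scope.** The conclusion applies to this domain, probe and buffer. It does not settle sequence specificity, the behavior of the full-length protein or binding in cells.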